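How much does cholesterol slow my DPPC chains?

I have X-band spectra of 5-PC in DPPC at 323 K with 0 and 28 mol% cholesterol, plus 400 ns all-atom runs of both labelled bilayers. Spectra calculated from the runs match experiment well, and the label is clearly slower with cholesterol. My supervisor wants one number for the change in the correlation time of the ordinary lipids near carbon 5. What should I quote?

Quote the ratio of times fitted directly to the unlabelled DPPC in your two runs, with order as a separate fitted parameter. Expect much higher order but a time ratio near one, even if 5-PC slows about twofold. Your spectral match validates only the label.

At sn-2 carbon 5, normalise the cross product of the two C–H bonds to get u. This corresponds to the cross product of the nitroxide's N–C bonds, whereas a lone C–H bond does not. Average the second Legendre polynomial of u(0)·u(t) over lipids and starting times. Once that curve levels off, fit it to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Your order is S, and your time is wτ1 + (1 − w)τ2. Repeat for the label.

Resist getting the time from S through a cone model with fixed diffusion. It predicts a speed-up because it misses the slower diffusion that offsets tighter confinement.

Not every group finds this pattern, so check your host result, ideally against NMR relaxation.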